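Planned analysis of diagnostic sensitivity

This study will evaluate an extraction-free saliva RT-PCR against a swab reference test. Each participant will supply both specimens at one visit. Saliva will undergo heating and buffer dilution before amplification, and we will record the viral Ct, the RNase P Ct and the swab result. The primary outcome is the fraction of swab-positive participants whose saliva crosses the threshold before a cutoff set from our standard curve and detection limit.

Sensitivity can depend on the transfer, since agitation immediately beforehand introduces sediment that may suppress amplification. Operators will therefore allow processed saliva to settle for at least five minutes and aspirate only the overlying fluid.

Experience elsewhere is inconsistent, so a pilot will check detection and Ct in agitated versus settled portions of individually spiked negative specimens.

Some false negatives are expected regardless, and normal RNase P will not be taken to exclude interference. Missed cases will remain in the denominator, with a separately spiked aliquot used to investigate each one.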